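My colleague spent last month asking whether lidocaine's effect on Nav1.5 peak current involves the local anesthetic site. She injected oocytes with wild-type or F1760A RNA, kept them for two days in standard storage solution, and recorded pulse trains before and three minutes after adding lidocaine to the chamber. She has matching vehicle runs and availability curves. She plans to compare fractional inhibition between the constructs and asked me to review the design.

Recordings like these arise when a drug enters channels already at the surface and inhibits them as they open and inactivate. F1760 is the chief residue for that process. Relying on it becomes misleading when prolonged incubation raises current, as with mexiletine, whose enhancement withstands F1760A but is abolished by Y1767A. Her oocytes saw lidocaine for only three minutes, in the recording chamber, so that concern does not apply. She should calculate 1 − (current in lidocaine / current before) for each oocyte and compare the constructs as planned.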